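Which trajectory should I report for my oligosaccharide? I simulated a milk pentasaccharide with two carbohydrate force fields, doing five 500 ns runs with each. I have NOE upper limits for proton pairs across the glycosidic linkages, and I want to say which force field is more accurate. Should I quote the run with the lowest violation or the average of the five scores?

Use neither. Your sugar's NOEs reflect all its conformers together, so run-by-run scores overstate the mismatch. Join the five trajectories, compute each distance as ⟨r^−6⟩^(−1/6), since your runs greatly exceed the tumbling time, and average the excess above the limits, counting satisfied limits as zero. If the biggest misses involve one residue, verify its assignments, because that alone could flip your answer.

The verdict covers only this sugar. Others may disagree, as may couplings, so claiming general accuracy takes many sugars, multiple observables and a mixed model with sugar as a random effect.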